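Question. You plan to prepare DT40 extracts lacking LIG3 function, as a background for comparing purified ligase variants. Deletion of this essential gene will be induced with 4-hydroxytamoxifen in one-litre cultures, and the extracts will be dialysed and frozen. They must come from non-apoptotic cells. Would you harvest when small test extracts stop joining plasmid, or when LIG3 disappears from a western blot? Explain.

Model answer. Carry-over of the inducer is an obvious concern, but both options use the same induction and dialysis, so it cannot decide between them.

The real difference is that one criterion substitutes a molecule's visibility for its performance. A label can go on binding something that no longer does its job, much as a membrane stain outlines the nerve branches of ageing mutant flies while their synapses decay. Here the antibody could make a suitable culture seem unready, postponing harvest until apoptosis sets in around day 4.

I would therefore use joining. It can collapse by days 2 to 3 while the band persists, for reasons not established. It mainly reflects LIG3, even though LIG1 and LIG4 repair breaks in intact cells. Since findings vary between laboratories, I would first follow joining and apoptosis daily in a small culture. At the chosen time, probably day 3, raising the extract from 0.5 to 5 µg should still give no joining, and about 5 ng of purified normal LIG3 should restore it. I would then harvest without requiring a blank blot.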